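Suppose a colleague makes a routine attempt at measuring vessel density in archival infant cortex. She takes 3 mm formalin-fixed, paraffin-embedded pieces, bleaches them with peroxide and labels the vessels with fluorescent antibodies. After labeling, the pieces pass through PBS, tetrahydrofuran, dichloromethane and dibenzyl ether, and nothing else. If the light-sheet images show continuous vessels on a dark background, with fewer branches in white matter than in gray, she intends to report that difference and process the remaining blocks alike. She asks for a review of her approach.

Images like these arise when antibodies carry fluorophores to the vessel walls and clearing lets the light sheet excite them deep inside the block. The measured density depends on that label surviving every later bath.

One bath is known to interfere. In thick archival human tissue prepared for solvent clearing, copper sulfate used against lipofuscin after immunolabeling suppresses the specific signal. Used before labeling, it preserves the signal and largely removes the background. Labs differ in their results, so someone treating pigmented blocks should put copper first and check the order on spare pieces.

Her labeled tissue, however, meets only PBS and the clearing solvents. Whether the loss comes from copper quenching the dye or from acidic buffer harming the bound antibodies, she uses neither. Nor has she any reason to add copper, since infant cortex holds little lipofuscin and her background is already dark.

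Her ordinary workflow therefore stands:

1. Deparaffinize each piece, preclear overnight in 2:1 dichloromethane:tetrahydrofuran (THF), and rehydrate.
2. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, at 4°C in darkness.
3. Wash twice in PBS, for one hour each time.
4. Retrieve antigens if the antibody requires it, then permeabilize, block and immunolabel.
5. Wash in PBS, dehydrate in THF, delipidate in dichloromethane and clear in dibenzyl ether.
6. Image gray and white matter with the same settings, trace the vessels, and divide length and branch counts by the volume sampled in each region.

The sparser network in white matter can be read in the usual way, as anatomy, and it agrees with the normally richer blood supply of gray matter. She should report the difference and take the remaining blocks through the same protocol unchanged.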